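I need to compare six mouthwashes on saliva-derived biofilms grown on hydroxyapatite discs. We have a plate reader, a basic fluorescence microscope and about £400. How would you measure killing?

I would use colony counts as the main measure, because they are cheap and resolve several logs of killing. Fluorescence assays have a narrower range, and mouthwash colourants can interfere.

Grow biofilms from pooled saliva for 48 hours, ideally anaerobically in McBain medium. Test the six products alongside water and 0.2% chlorhexidine, with two discs each in three independent runs. That makes 48 discs, so price these first, as they could take most of your budget.

Treat for 60 seconds, rinse, and transfer immediately into Dey-Engley neutralising broth. Check beforehand that it neutralises each product, since carryover exaggerates killing. Vortex each disc with glass beads in 1 mL for a fixed minute, make tenfold dilutions and spot 10 µL in triplicate onto blood agar, which saves many plates. Incubate anaerobically for three to five days, or use a candle jar and accept losing strict anaerobes. Compare log CFU per disc by ANOVA with run as a block, and report reductions against water.

If plating is too laborious, resazurin in the plate reader gives an inexpensive ranking, although it measures metabolism. Read the liquid without the disc at about 560 nm excitation and 590 nm emission. I would skip live/dead staining, as thick biofilms on hydroxyapatite are hard to quantify with a basic microscope.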